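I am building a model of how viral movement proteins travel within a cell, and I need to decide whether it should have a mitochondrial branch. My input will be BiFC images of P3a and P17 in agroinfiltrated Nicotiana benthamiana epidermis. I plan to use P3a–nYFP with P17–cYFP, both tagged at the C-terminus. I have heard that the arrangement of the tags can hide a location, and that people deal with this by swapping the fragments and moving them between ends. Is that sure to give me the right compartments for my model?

It will reveal a compartment that your plan misses, though it cannot promise that every site is one the untagged proteins use. With nYFP on the C-terminus of P3a, the complex labels only plastids. With cYFP there, it labels mitochondria too. Both pairings fluoresce, so you would drop the mitochondrial branch with no sign that anything was wrong.

P3a needs its tail to reach mitochondria, and nYFP most likely gets in that tail's way. You cannot simply choose by tag size, because a larger, intact fluorescent protein at the same end still allows mitochondrial targeting. Position also counts: the P3a homodimer is mitochondrial when tagged N-terminally and associates with the endoplasmic reticulum (ER) when tagged C-terminally.

1. Add P3a–cYFP with P17–nYFP, and image it beside your planned pairing. This addition matters most.
2. Repeat both pairings with the fragment on the N-terminus of P3a. Also express P3a alone with an intact fluorescent protein at each end in turn.
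3. Include mitochondrial, plastid and ER markers, along with your negative controls. Mix the BiFC strains equally to a total OD600 of no more than 0.3, and image live after three days.
4. Titrate the intact fusions. If you include one of P17, expect aggregates at 0.6, plastid labelling at 0.4–0.5 and loss of that labelling at 0.2 or below. Those values belong to that fusion alone, but a few dilutions are a sensible precaution for the BiFC mixtures as well.
5. Choose cells without regard to marker overlap, and report every configuration separately.

If the model later calls for testing a targeting signal, one option is to mutate it with the tag on the opposite end. For now, include the mitochondrial branch, mark it as provisional, and state which constructs support it.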